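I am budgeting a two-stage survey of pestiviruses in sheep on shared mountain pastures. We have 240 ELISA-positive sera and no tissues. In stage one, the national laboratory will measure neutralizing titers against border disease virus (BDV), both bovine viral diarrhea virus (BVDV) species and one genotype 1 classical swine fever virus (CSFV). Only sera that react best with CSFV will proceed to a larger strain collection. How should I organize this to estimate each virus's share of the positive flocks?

Move genotype 2 CSFV into stage one. Your present gate would discard the very sera that stage two should catch, because sheep with a CSFV-related ovine pestivirus often neutralize BDV better than genotype 1 CSFV, despite high genotype 2 titers. Those flocks would inflate your BDV share.

Request side-by-side endpoint titrations against your genotype 1 strain, Diepholz and Catalonia01 for genotype 2, BVDV-1, BVDV-2 and two BDV strains, including one from your region. Add the ovine virus if available.

Score each species by its best strain, without averaging, and assign a serum only when the winner is at least four times the next species. Classify a flock when its animals agree, and keep an indeterminate category. A BDV assignment must outrank genotype 2 as well.

Count flocks with a fourfold genotype 2 advantage over BDV and BVDV as suspected CSFV-related infections, and refer them for official exclusion of swine fever. This signature has little validation, especially for old infections, so spend the stage two budget on sequencing material from next season's lambing losses.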